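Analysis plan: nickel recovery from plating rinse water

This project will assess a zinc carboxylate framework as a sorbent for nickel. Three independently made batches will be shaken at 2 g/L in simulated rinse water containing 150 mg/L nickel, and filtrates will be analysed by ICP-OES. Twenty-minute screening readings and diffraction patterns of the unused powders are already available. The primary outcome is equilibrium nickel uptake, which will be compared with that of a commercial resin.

The primary outcome will come from the late plateau. Screening values will not be treated as conservative, because a framework that transforms in water can release metal it initially bound, despite excess solid and consistent replicates. ZIF-8 can do this with copper, although evidence across laboratories is mixed. Anyone following this plan must establish whether it happens here, and by how much.

Samples will be filtered immediately at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes and at 6 and 24 hours. Uptake will equal the concentration decrease multiplied by solution volume and divided by initial sorbent mass.

Concentrations will be plotted first. A rise from a minimum exceeding replicate scatter will count as release, in which case peak uptake will be labelled transient and pseudo-second-order parameters withheld. Equilibrium will require at least three successive late points agreeing within error, with sampling extended if necessary.

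Recovered solids will be weighed, examined by diffraction and digested to balance nickel and zinc. If the phase changes, uptake will be attributed to the product. The resin comparison will use matched contact times and metal-to-sorbent ratios.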